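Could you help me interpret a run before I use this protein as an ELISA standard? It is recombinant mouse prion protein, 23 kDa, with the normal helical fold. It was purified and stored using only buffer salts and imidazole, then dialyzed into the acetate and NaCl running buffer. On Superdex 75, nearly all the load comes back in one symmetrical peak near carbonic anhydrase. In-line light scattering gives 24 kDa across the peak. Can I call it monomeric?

Yes. Report it as monomeric, giving the buffer, standards and scattering mass, and proceed with your ELISA.

Doubt arises with detergent-treated prions, which apparently adhere to columns until micelles release them near BSA, with the micelles also dominating scattering. Those need sedimentation to distinguish late-disease multimers, at hundreds of kilodaltons or more, from the small oligomers possible after early infection or in vitro amplification. Reports of that effect are mixed, so check it if you ever size such samples. Your protein has never met detergent, so the ordinary reading holds.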